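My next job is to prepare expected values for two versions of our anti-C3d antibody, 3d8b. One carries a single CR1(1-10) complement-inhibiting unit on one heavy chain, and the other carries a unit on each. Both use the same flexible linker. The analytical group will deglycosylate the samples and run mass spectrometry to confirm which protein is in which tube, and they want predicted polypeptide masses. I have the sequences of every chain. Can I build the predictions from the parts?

Counting units makes me pause with these proteins, because it misleads about potency. In human serum, two-unit fusions are roughly 6 to 12 times as potent per mole as soluble CR1(1-10) in alternative-pathway assays, and that large gain does not show up in classical-pathway assays. If I were predicting inhibition, I would titrate against the monomer in both pathways and compare the IC50 ratios.

But the analytical group is asking for masses. The antibody, linkers and units contribute the same mass however well they inhibit, so counting is exactly right.

1. I will list the chains in each molecule. The one-unit version has two light chains, one plain heavy chain and one fused heavy chain. The two-unit version has two light chains and two fused heavy chains.
2. I will use each construct's own mature sequences, leaving out signal peptides and including any tags or substitutions that help unlike heavy chains pair.
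3. For each chain, I will sum the average residue masses and add one water, 18.02 Da. If I instead add up the masses of a free heavy chain, linker and unit, I must subtract one water at each junction.
4. I will report those chain masses for reduced samples. For intact molecules, I will add the four chains and subtract 2.016 Da per disulfide bond, including those within CR1(1-10).
5. I will note the usual processing variants, such as loss of an exposed heavy-chain C-terminal lysine, and allow 0.98 Da for each occupied glycosylation site if they use PNGase F.
6. I will check my arithmetic by subtraction. Apart from those adjustments and any other sequence differences, the two molecules should differ by one linker plus one unit.

No serum assay is needed for this request. I will add up the parts and send the table.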